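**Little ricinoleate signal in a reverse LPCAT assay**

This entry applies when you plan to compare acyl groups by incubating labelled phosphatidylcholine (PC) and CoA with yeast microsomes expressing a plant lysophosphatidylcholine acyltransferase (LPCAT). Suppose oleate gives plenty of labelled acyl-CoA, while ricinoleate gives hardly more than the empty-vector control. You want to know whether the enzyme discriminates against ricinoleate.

Most people first reach for unlabelled oleoyl-CoA to trap the product. Even with that trap, nearly all ricinoleate released by Arabidopsis LPCAT2 in yeast microsomes appears as free acid, and other plant LPCATs seem to behave alike. Free acid leaves with the chloroform, so the preferred group looks neglected.

Change what you count. Separate the chloroform phase by thin-layer chromatography and count each free acid. Wash the aqueous phase and protein with chloroform, then saponify, acidify, extract, separate and count the fatty acids from acyl-CoA. Add the two amounts for each acyl group, and subtract the corresponding empty-vector total.

*Can I depend on this fix?* Yes, for measuring release, because the sum includes both products however they arise. It won't restore intact ricinoleoyl-CoA, which will remain a trace, and it won't tell you the cause. Cleavage by yeast thioesterases is the likely explanation, but it is unproven. You don't need to settle that to compare substrates, so repeat the assay with both phases saved and judge preference from the totals.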